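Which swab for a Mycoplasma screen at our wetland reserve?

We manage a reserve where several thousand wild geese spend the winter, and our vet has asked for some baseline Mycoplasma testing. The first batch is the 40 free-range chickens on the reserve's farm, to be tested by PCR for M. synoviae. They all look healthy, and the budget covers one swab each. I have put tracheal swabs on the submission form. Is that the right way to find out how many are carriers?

Best answer: A hasty reply prompted by "wild geese" and "healthy carriers" would send you to the cloaca, and you could miss most of your infected birds.

That advice applies when the birds being swabbed are apparently healthy wild geese. Their mycoplasmas, such as M. anserisalpingitidis, are associated with the cloaca and reproductive tract, so throat swabs badly undercount carriers. Your batch consists of chickens, and your target is M. synoviae, which persists in their upper airways even when they look well. Having geese next door does not change where it lives.

Keep the form as it is. Have a trained handler open the beak, pass a fine sterile synthetic swab through the glottis as it opens, and rotate it gently against the tracheal lining. Put each swab in its own labelled tube, keep it cool, and send it promptly for the M. synoviae PCR with the usual controls. Report the number positive divided by the number of chickens tested, and state that the samples were tracheal.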